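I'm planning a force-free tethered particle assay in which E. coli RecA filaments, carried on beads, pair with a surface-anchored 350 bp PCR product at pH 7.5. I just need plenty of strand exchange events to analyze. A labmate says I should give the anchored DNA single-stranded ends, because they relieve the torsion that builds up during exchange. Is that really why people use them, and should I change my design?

Torsional relief is only a possibility. The ends might also ease invasion, or RecA might anneal the incoming strand to one of them and bypass initiation within intact duplex. Nobody has shown which explanation is right.

The benefit itself is clear, so change your design. Short blunt duplexes give about a third as many stable tethers as tailed ones at pH 6.5, and bench experience suggests almost none at your pH. With tails, roughly 10–20% of encounters become stable at either pH.

1. Design a 5′-digoxigenin anchor strand complementary to your 5′-biotin invading strand. Add a shorter outgoing strand that covers the anchor's middle and leaves 35–40 nucleotides exposed at each end.
2. Make each strand by PCR, with a 5′-phosphorylated primer for the unwanted strand. Digest 10 µg with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
3. Gel-purify the strands, anneal anchor to outgoing strand, and gel-purify again. Apply the target below 1 nM to a BSA-blocked anti-digoxigenin surface.
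4. Preform filaments for 30 minutes at 37°C in pH 7.5 Tris with 2 µM RecA, 0.5–1 nM invading strand, 300 pM streptavidin beads (200 nm), 10 mM magnesium acetate, 2 mM ATP and ATP regeneration.
5. Add them, record for 15 minutes, and wash without RecA or nucleotide. Divide wash-resistant tethers by all encounters lasting over 200 ms.
6. Repeat without RecA. Background should be about 1–3%, so repurify the target if capture is much higher.
7. Count a tether as a product only if its Brownian motion matches a full-duplex standard. About two thirds should qualify.

Since you want exchange events and aren't asking how they start in intact duplex, build the two-tailed target.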